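A plant biologist naturally assumes that adding a reductant drives a peroxide sensor to its minimum. In leaves with disturbed redox balance, though, the reductant DTT can oxidise the sensor, probably by triggering peroxide production. The scale's zero moves up, and oxidation is understated. A corrected number depends on its reference as much as on its subject.

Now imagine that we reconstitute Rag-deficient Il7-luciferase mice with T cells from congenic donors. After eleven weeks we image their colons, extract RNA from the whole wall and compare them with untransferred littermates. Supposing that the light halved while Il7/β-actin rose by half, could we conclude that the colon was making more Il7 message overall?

We couldn't, because our reference can move too, this time downward. Epithelium supplies the target and much of the β-actin, so losing it largely cancels in the ratio. A third as many producers, each expressing 1.5 times as much, would give roughly those results with half the total output.

Restoring T cells can do just this sort of thing. They consume IL-7, the overgrown epithelium recedes, and the remaining cells apparently escape IL-7's repression of its own gene. Laboratories disagree, so check it. Count producers in sections, and see whether light per producer rises. Before claiming faster transcription in each cell, measure nascent RNA in sorted producers.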